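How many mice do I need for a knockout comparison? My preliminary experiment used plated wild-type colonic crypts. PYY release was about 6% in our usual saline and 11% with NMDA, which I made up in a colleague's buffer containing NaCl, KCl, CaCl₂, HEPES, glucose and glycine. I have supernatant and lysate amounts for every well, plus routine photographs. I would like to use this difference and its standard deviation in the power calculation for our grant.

Hold off on the calculation, because that difference may not be secretion. Your colleague's buffer has no magnesium. That relieves NMDA receptor block, but it can also rapidly detach established crypts despite the calcium. Since release is 100 × supernatant/(supernatant + lysate), losing half the lysate would nearly double your baseline.

The evidence for this detachment is anecdotal, so examine your photographs and raw amounts. Bare patches or reduced total PYY would make the increase suspect.

Then repeat the experiment with identical buffer for vehicle and NMDA, keeping 1.2 mM Mg²⁺ for washing and, by default, stimulation. To reduce the block, first take spare wells through the entire assay at 1.2, 0.6, 0.3 and 0.1 mM. Accept the lowest concentration that matches 1.2 mM for before-and-after crypt counts, LDH leakage, baseline release and forskolin/IBMX response. A check in GLUTag cells cannot replace this, because they tolerate magnesium withdrawal. Spin floating cells out of all supernatants.

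Finally, calculate NMDA minus vehicle for each mouse, and base your sample size on those differences and their spread. An inflated effect would leave you with too few animals.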